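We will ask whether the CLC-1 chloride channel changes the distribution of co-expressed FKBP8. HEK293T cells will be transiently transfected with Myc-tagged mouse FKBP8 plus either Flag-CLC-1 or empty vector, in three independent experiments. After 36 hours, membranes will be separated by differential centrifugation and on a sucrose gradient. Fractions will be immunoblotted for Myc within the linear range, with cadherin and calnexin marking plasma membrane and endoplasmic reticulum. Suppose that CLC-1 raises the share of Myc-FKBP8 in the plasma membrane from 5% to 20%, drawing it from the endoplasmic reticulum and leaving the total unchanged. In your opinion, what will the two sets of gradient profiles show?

Let's start with 100 units of Myc-FKBP8 in each condition. With empty vector we have 5 at the plasma membrane and 95 inside the cell, and with CLC-1 we have 20 and 80. The same 15 units make a fourfold gain in one place and a loss of only about 16% in the other, so the gain will be much easier to see.

Could overexpression swamp sorting and push FKBP8 to the surface by itself? To hide the effect, it would have to put a large share there without CLC-1, yet our control has only 5%, with the same construct and total amount. It limits what we can say about native FKBP8, but it doesn't erase this difference. Any shortage of CLC-1 or incomplete co-transfection is likewise already included in the 20%.

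Next we should allow for imperfect separation, since some endoplasmic reticulum will trail into the light fractions. Suppose, roughly, that 10% of the internal pool does so. We would then measure 5 plus 9.5 against 20 plus 8, or about 15 against 28, which is still a doubling. Even 30% spillover gives about 34 against 44. We would need heavy overlap to lose the shift, and cadherin and calnexin would make that obvious. With the blots in their linear range, signal saturation won't flatten it either.

So we should see the redistribution. With empty vector, Myc-FKBP8 will lie mainly in the denser, calnexin-rich fractions, with a faint tail under cadherin. With CLC-1, that dense peak will remain dominant but shrink slightly, while a clear shoulder or second peak grows in the lighter, cadherin-rich fractions. We can expect roughly two to four times the signal there, depending on separation, with the summed Myc signal unchanged and the markers in essentially the same positions.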